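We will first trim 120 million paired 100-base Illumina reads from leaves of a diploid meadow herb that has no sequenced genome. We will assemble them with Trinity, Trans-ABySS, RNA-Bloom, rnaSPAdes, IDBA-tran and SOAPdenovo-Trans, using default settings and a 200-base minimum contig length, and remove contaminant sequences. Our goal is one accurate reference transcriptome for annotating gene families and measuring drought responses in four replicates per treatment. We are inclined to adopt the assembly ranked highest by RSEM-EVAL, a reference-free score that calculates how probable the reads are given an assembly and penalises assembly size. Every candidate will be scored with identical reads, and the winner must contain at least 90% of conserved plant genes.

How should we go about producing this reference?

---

With 120 million pairs, you have about 24 billion bases for perhaps 60 million bases of expressed sequence, or 400-fold average coverage. A transcript at one fiftieth of average abundance still gets eightfold coverage, so depth does not worry me. Nor does the 200-base cutoff, since typical plant coding sequences exceed 1,000 bases.

I am less sure that the score rewards what you need. An unexplained pair is treated roughly as 200 random bases, costing about 1.4 natural log units each, or 280 in total. Each assembled base costs about 1.4 units. Explaining another 1% of the pairs therefore gains around 300 million units, whereas carrying 50 million redundant bases costs only about 70 million. The size penalty is easily outweighed on these figures, though results differ between labs on whether the score actually favours redundant assemblies.

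Leaf RNA is also very uneven, and a few photosynthesis genes can supply that 1% many times over. By comparison, 3,000 scarce transcripts with 100 pairs each account for only 0.25%. An assembly that captures extra variants of abundant transcripts could thus beat one that correctly recovers thousands more genes. That risks inflating some gene families, losing members of others and splitting drought counts among redundant contigs.

Would the 90% requirement catch this? It would reject a badly incomplete assembly, but conserved genes are mostly well expressed and single-copy, and duplicates still count as present. It says little about scarce regulators or close paralogues. Since assemblers using different k-mer lengths recover different genes, any single winner will probably lack good transcripts that the others found.

I am fairly confident that adopting the top scorer would give you a poorer reference than these data allow. Pool the six assemblies and reduce them by coding sequence with EvidentialGene, keeping a primary transcript per locus with its alternatives grouped for gene-level counting. Because reduction can merge paralogues or retain alleles, compare complete, duplicated and fragmented conserved genes against the individual assemblies before fixing the reference, and let RSEM-EVAL serve only as a description.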